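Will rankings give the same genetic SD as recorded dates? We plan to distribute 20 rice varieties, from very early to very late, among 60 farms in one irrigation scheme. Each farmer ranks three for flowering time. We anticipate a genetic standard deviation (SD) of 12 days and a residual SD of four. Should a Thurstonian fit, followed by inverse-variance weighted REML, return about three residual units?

Best answer: Think about what happens when most contests are foregone conclusions and you record only who won. An unbeaten contestant could be a little ahead of the field or enormously ahead, and the record would look the same. Its estimate is extreme, or not even finite. You might expect that to exaggerate the spread, but its variance is so large that weighting nearly erases it. The same goes for the perpetual loser.

With nine farms per variety, your earliest and latest rices will be in just that position. REML will draw mostly on the mid-season ones, making the set look more uniform than it is, even if the order is good and the software reports convergence.

Expect less than three, or a failed fit. This method tends to underestimate genetic SD at about twice the residual SD and upward unless replication is generous. Roughly 30 farms per variety are generally enough below that point, whereas you may need over 100, which means upwards of 670 farms in all.

There is no general correction factor. Choose the number by simulating ranks at ratios of three and higher and running both stages. Don't delete varieties that always come first or last, since that also trims the spread. If 60 farms is your ceiling, report only the flowering order.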